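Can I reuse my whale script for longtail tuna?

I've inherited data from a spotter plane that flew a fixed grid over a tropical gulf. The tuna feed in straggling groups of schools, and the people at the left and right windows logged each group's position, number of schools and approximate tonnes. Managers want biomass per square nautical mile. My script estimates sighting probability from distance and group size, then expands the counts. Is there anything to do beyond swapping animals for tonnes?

Best answer: Add up schools and tonnes in equal slices of distance from the track, plot both, and use a strip transect wherever they stay flat. Do this before running the script.

Your code assumes that "a group" means the same thing at every range, which is reasonable for discrete, consistently defined pods. Straggling schools may be divided between windows when close and rolled into one record when distant. The code interprets the shortage of small, faraway records as missed fish and expands the tonnage needlessly, group size covariate or not. Summed schools and tonnes avoid this because they don't depend on the grouping.

For a plateau reaching w nautical miles, divide the tonnes inside it by 2wL, with L the nautical miles searched. No universal width has been established, so take yours from the plots, bootstrap the grid lines and see whether a smaller w gives a similar answer. Should the sums tail off as well, trim the strip or run your script, preferably on individual schools.

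Tell the managers it is a relative index unless you know what fraction of the tuna surface and get seen.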